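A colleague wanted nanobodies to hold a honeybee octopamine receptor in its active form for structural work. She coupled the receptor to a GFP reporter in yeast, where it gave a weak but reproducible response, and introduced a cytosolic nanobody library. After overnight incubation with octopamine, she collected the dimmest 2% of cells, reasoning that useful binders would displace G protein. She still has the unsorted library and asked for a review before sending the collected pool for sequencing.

The sort covers only one of two possible outcomes. Her weak response could mean that little receptor reaches the plasma membrane. A nanobody that stabilizes it during production could increase delivery enough to outweigh G protein competition. The two effects roughly multiply until the reporter saturates: five times the surface receptor, each signaling at 40%, would double the fluorescence. Her gate would reject that cell while accepting cells with broken reporters.

She should return to the unsorted library. If she can obtain a known binder, she should titrate octopamine against it and an irrelevant nanobody in the same vector, then gate in whichever direction the binder moves. Otherwise she should collect bright and dim tails separately. The bright pool needs another sort without octopamine, keeping baseline cells.

After retransformation, a roughly doubled maximum with unchanged basal signal marks an enhancer. Either class needs an unrelated-receptor control and an agonist-affinity shift. Evidence for enhancement comes from one human receptor, so she should check for chaperoning here with a surface assay.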